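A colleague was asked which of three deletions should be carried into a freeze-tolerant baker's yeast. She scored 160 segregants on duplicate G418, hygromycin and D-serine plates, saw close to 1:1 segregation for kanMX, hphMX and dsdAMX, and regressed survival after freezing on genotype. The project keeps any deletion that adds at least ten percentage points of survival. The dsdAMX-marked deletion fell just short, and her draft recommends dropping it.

The recommendation should wait, because it rests on unconfirmed D-serine scores. These can be considerably less reliable than antibiotic scores. Duplicates share systematic mistakes, and errors in opposite directions preserve a 1:1 ratio. Random, symmetric miscalling at rate e multiplies the effect by roughly 1 − 2e, so a 10% rate would make a true twelve-point gain miss the cutoff.

She should PCR-type that locus in all 160 assayed stocks, whatever their plate score. A flanking primer paired with cassette and native-gene primers should distinguish the alleles by size, with both parents and water as controls. Blanks need repeating, and double bands need restreaking and a ploidy check. About 30 varied strains will do for the antibiotic loci, unless an error is confirmed.

She should then sort discrepancies by direction, plate and background, retest them from single colonies, and record final calls separately, leaving unresolved ones missing. After rechecking segregation, she can refit and apply the cutoff. Too little is known about typical error rates to substitute an assumed correction.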